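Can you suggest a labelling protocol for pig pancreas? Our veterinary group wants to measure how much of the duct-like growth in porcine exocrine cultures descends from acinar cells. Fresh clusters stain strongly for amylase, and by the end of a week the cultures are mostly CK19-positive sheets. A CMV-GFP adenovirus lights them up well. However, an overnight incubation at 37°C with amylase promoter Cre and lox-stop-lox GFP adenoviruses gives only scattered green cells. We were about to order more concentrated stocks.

Your CMV result shows that adenovirus gets in, so I would suspect the promoter before buying more. Warm acinar cells shut down amylase as they become duct-like, leaving little time to make Cre. In human cells, refrigeration suspends that change while allowing transduction, and Cre is probably made in the interval after rewarming. This is untested in pig, so try it on a divided preparation.

On isolation day, rinse the clusters twice with PBS and place them in serum-free Advanced RPMI with antibiotics. For each vector, use a stock volume of 100 × cell number ÷ infectious titre. Keep one half in prechilled medium at 4°C overnight, and treat the other at 37°C as before. Do not cut the cold exposure to an afternoon, which can be worse than a short warm one.

Wash both halves, add medium with 5% fetal bovine serum, and allow about five days at 37°C before comparing green fractions. Nothing much will glow before warming. Run CMV-GFP and reporter-only wells at both temperatures to check delivery and background, and adopt the cold night if it improves specific labelling.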